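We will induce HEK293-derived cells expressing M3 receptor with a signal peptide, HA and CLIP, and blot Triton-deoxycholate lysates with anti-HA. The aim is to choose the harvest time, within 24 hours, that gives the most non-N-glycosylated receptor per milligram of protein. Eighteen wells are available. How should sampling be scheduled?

Comments: One probe faces several forms here, and any it overlooks would drop out of a total, much as thin tubules poorly filled by the dye DiI drop out of protrusion counts. Indeed, anti-HA can miss this receptor's mature, N-glycosylated form, which is why totals need anti-SNAP/CLIP. But you want only the non-N-glycosylated band, which anti-HA detects. Unseen mature receptor cannot change when that band peaks, so keep your antibody.

1. Harvest at 0, 3, 6, 9, 12 and 24 hours in three independent inductions.
2. Blot each series together at equal protein loads.
3. Choose the time with the strongest normalised non-N-glycosylated band.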